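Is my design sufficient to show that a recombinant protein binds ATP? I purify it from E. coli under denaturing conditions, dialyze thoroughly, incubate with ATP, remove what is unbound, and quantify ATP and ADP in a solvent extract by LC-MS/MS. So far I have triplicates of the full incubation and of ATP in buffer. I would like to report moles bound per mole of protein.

Add a sample of the same protein batch that never receives ATP, and extract it exactly like the rest. Even 6 M urea followed by thorough dialysis can leave host ATP and ADP on a protein. Your present blank accounts for free nucleotide carryover and spontaneous breakdown, so anything the protein brought along would be scored as new binding or as product.

Include plain buffer too, and inject solvent ahead of these controls so that autosampler residue cannot fool you. Make standards in a verified nucleotide-free matrix. Then work out three quantities for each nucleotide, in moles per mole of each sample's recovered monomer:

- Total occupancy is the full incubation corrected for ATP in buffer.
- Baseline occupancy is the no-ATP protein corrected for plain buffer.
- Net gain is total minus baseline.

Publish all three. Only a gain larger than the replicate uncertainty supports additional binding.

How widely proteins retain nucleotide is not established, and the amount is probably slight, so check every preparation. If yours proves negligible beside the signal, you can skip the subtraction.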